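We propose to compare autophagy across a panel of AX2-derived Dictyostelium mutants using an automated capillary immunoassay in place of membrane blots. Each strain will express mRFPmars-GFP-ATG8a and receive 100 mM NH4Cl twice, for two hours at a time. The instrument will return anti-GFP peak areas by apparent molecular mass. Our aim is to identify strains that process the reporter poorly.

The customary first choice would be to integrate a free GFP peak near 26 kDa. On Western blots of these cells under this treatment, however, free GFP is undetectable. The product is joined RFP-GFP, and ATG12 or ATG16 knockouts yield less of it. We will therefore collect 20–100 kDa and plan to quantify the joined peak, expected near 54 kDa, below the parent at about 70 kDa.

Because capillary detection may reveal species that blots miss, we will first run wild type and an ATG16 knockout with similar reporter expression, each with and without NH4Cl. Samples will be lysed in hot SDS buffer and probed for GFP, RFP and a loading control. A fragment qualifies if treatment reproducibly raises it, more so in wild type. Qualifying does not locate the cleavage, which is probably autolysosomal but could occur elsewhere or during lysis.

If the joined peak qualifies, we will score it against both identically treated controls. If only free GFP qualifies, we will score that, and if neither does, we will use imaging.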